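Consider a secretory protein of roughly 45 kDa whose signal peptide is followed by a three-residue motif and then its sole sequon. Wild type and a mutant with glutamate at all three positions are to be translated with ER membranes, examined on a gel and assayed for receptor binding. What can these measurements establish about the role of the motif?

A band's apparent mass is approximately

M = P + sS + gG,

where P is the mature chain, S the signal peptide and G the glycan, and s and g are 1 when those parts are present and 0 otherwise. Both S and G are a few kilodaltons, so one band cannot reliably determine both unknowns.

It is tempting to set g = 1 because the sequon is intact. Yet Cab45 with this substitution, translated with semi-permeabilized human cells, has s = 0 and g = 0. Some other acidic mutants have g = 1, and findings are not uniform across laboratories. Hence g must be measured.

1. Chains that never entered the ER say nothing about processing, so remove them. On ice, apply 0.5 mg/ml proteinase K for 1 hour, 250 U/ml benzonase for 10 minutes and 6.25 mM fresh PMSF for 3 minutes. Dilute 1:10 into 1% SDS with 100 mM Tris, then alternately heat at 95°C and vortex for 3 minutes. Keep an untreated sample for reference.
2. PNGase F subtracts gG. Run both proteins with and without it on one long gel. Wild type must drop, which gives G. An equal mutant drop means g = 1, and no drop means g = 0.
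3. Digestion leaves P + sS. If the digested bands align, the mutant is therefore cleaved like wild type.
4. Substitutions can themselves alter mobility. If doubt remains, add Asn-to-Gln versions of wild type, mutant and a cleavage-blocked protein, and run off the 17 or 26 kDa marker. A mutant with s = g = 0 matches its own Asn-to-Gln version and lies below the blocked protein.
5. Binding may depend on both motif and glycan, so isolating the motif requires equal g. Asn-to-Gln forces g = 0 in both proteins.

Thus, assay the original pair if both show g = 1, and otherwise assay the Asn-to-Gln pair.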